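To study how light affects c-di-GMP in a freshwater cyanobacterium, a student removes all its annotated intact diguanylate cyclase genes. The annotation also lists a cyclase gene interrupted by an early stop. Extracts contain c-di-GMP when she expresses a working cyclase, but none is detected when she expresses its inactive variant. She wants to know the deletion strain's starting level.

**Does the inactive variant reveal that level?**

No. Dead cyclase can itself make a near-wild-type pool undetectable.

**What should she measure?**

She needs the deletion strain with empty vector, grown and induced identically beside both constructs and empty-vector wild type. That strain supplies the starting level.

**What could still make c-di-GMP?**

The interrupted gene could, if its catalytic domain survives downstream and translation restarts or reads through. She should delete it and compare with the parent. Neither this activity nor suppression is found consistently across labs, so she must check both in her organism.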